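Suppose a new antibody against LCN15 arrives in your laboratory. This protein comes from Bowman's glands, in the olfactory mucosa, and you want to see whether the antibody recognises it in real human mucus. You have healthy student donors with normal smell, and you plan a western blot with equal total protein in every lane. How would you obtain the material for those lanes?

Most of you would put a sponge in the olfactory cleft under direct view. You can see where it goes, and its fluid has around sixteen times the protein concentration of a saline wash. But you are loading equal protein, so what counts is the share that is LCN15. In donors like these, that share is roughly ten times higher in a small head-down lavage. At a loading where most lavages show a clear band, sponge fluid usually shows none. You could throw away a good antibody.

So ask your donor to get face down, knees bent, forehead on the floor. Run 1 mL of saline at 37 °C into one nostril and leave it for a minute. Catch the fluid when they stand, freeze it in liquid nitrogen and keep it at −80 °C. Load 1.82 µg of protein per lane.

Healthy people differ a great deal, and the odd lavage gives no clear band even when properly collected. Judge your antibody, then, on lavages from several donors.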